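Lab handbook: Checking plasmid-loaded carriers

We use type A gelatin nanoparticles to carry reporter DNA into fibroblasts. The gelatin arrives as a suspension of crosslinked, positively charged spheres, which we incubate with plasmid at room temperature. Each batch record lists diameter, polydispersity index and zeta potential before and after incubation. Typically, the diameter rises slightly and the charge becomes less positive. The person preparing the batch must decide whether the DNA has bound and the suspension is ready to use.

These shifts arise when negatively charged DNA adsorbs onto positive spheres. Hot mixing causes oversized particles when dissolved gelatin assembles with plasmid, but our spheres arrive already formed, so the routine checks suffice.

1. Compare the size distributions, because marked broadening suggests aggregation.
2. Compare zeta potentials in the same diluent, because salt and pH also shift them.
3. Pellet the spheres and subtract supernatant DNA from input DNA, because charge alone cannot quantify loading.
4. Release the batch if size and loading meet your specification, since no further treatment is needed.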